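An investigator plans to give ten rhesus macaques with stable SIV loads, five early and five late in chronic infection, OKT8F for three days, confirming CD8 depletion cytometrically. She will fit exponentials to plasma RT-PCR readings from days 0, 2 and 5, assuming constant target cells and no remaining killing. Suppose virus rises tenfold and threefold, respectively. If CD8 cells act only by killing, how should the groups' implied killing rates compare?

Let's start from the steady state, where new infections balance the loss of infected cells through killing and other causes. If we remove killing and change nothing else, infected cells grow at the former killing rate. Free virus turns over quickly enough to track them, so we can read that rate from the slope of log viral load.

Now suppose our comparison proves wrong despite excellent cytometry. One step we couldn't see in blood is depletion in lymphoid tissue, where surviving CD8 cells would flatten the rise. Equal incompleteness would largely preserve the ratio. To create the whole difference, late animals would need to retain about half their killing while early animals lost all of it. Nothing given suggests such an imbalance.

Counting CD8 cells also tells us nothing about target supply. Depletion can stimulate CD4 proliferation, perhaps more in early animals with better reserves. That would have to add roughly 0.24 per day to their growth alone to explain the gap. Some contribution is plausible, but proliferation takes days to build, which limits its influence in this short window. A marked steepening after day 2 would be our warning, and otherwise constant targets is a reasonable approximation.

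Taking the rises as occurring by day 5, we get ln(10)/5, or about 0.46 per day, for early infection, and ln(3)/5, or about 0.22 per day, for late infection. Under the stated assumptions, the implied killing rate is about twice as high in the early group, a ratio of 2.1, because rates scale with the logarithm of the fold rise.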